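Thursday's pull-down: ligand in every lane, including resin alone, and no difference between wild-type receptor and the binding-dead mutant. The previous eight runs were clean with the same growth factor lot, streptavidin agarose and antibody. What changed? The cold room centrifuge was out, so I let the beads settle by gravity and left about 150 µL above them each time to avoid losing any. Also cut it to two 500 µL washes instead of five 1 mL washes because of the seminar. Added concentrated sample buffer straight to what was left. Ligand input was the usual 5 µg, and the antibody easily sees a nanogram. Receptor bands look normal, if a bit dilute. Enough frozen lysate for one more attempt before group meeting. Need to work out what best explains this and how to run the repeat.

My best explanation is carryover of unbound ligand. Leaving 150 µL and adding 500 µL retains about 23% per wash, so two washes leave about 5%. Assuming a 0.5 to 1 mL binding reaction, I started washing with 750 to 1,500 ng and finished with roughly 40 to 80 ng in every tube. That is far above the antibody's detection limit and could easily mask a difference between wild type and mutant. Adding sample buffer to the leftover liquid put that ligand into the gel samples and also explains the dilute receptor bands. Thursday's run therefore tells me nothing about the mutant.

For the repeat, I'll keep the same reagents and return to five 1 mL washes, removing all but about 20 to 30 µL each time. I'll book another refrigerated centrifuge or take a minifuge into the cold room. Brief room temperature spins, around 500 g for a minute with ice-cold buffer and tubes kept on ice between spins, would also do. If gravity is the only option, five 1 mL washes leaving 150 µL should still reduce carryover to well below a nanogram, although the extra time could cost some specifically bound ligand.

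I'll move the beads to fresh tubes during the last wash, save that wash, and remove the remaining liquid with a gel-loading tip before adding the usual volume of sample buffer. The gel will include input, resin alone, wild type, mutant and the final washes.

Before thawing the last lysate, I can test this with just resin and 5 µg of ligand, washing one tube Thursday's way and one properly. A band only in the first would confirm the explanation. If both are positive, ligand in the final wash means I need more washing, while a clean wash points to sticking, perhaps from aggregated ligand. In that case, I'll spin a fresh aliquot hard, block the beads with BSA and get a blank resin lane before committing the lysate.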